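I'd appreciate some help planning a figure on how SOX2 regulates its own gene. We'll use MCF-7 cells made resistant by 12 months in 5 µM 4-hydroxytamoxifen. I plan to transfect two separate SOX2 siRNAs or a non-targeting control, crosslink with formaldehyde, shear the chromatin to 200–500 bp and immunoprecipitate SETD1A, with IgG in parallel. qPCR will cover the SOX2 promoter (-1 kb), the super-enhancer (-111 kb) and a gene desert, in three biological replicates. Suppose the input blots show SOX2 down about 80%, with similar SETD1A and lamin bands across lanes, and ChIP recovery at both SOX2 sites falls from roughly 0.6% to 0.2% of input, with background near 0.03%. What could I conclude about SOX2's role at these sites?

You could conclude that SOX2 is needed for full SETD1A occupancy at its own promoter and super-enhancer in these resistant cells, provided both siRNAs give the drop across replicates.

Recovery falls about threefold, from roughly 20 times background to roughly 7 times, so both values are comfortably measurable. A weaker ChIP signal could arise if knockdown simply left less SETD1A in the cell, but your input blots show similar SETD1A against even lamin loading. A shortage large enough to explain a two-thirds loss would be visible there, so the change reflects less SETD1A associated with these sites. Agreement between two siRNAs also makes an off-target explanation unlikely. The remaining signal could come from the 20% of SOX2 left or from SOX2-independent binding.

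For the figure, plot percent input at all three regions, showing each siRNA, IgG and individual replicates, with the blots alongside. A suitable title is "SOX2 promotes SETD1A occupancy at the SOX2 promoter and super-enhancer." This fits a positive feedback model in which SOX2 helps recruit or retain SETD1A, directly or through partners.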